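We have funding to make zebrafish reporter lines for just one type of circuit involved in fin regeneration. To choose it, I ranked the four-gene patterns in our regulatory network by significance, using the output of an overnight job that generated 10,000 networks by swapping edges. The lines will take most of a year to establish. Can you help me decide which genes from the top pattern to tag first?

Before picking genes, find out whether that pattern stays on top. Swapped networks inherit most of their predecessors' wiring, so one job can produce impressive significance that a second fails to reproduce.

First settle whether you care about a pattern's number or its share of connected four-gene subgraphs. Software often tests the share, and the winners can differ. Then submit at least four jobs with distinct seeds, comparing their null histograms, spreads and verdicts. Where these diverge, raise the initial and between-sample swaps. Commit fish only to a pattern whose enrichment holds throughout.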